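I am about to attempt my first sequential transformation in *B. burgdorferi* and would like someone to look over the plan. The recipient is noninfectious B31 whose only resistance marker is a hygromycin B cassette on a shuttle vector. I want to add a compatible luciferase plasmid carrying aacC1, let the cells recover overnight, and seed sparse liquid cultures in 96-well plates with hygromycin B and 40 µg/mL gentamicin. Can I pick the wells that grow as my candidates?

The usual approach is to pick whatever grows at 40 µg/mL, and its weakness is that it assumes the recipient cannot grow there unaided. That assumption fails for noninfectious B31 carrying the PflgB-aphI kanamycin cassette on a shuttle vector. Such cells need about 80 µg/mL gentamicin to stop them in liquid, an increase of roughly fourfold that probably traces to the cassette. With that recipient, you would run a gentamicin dilution series beforehand and try 80 or more if 40 let it through.

Your recipient's only marker is for hygromycin B, and B31 with that marker is stopped by 40 µg/mL gentamicin in liquid. Simply having been transformed once before is no reason to raise the dose. The assumption behind the standard selection holds for your cells, which makes growing wells reasonable candidates.

Include the routine mock electroporation without DNA and keep it under selection as long as the real plates. Then select at 40 µg/mL as planned, pick the wells that grow, and verify aacC1 by PCR.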